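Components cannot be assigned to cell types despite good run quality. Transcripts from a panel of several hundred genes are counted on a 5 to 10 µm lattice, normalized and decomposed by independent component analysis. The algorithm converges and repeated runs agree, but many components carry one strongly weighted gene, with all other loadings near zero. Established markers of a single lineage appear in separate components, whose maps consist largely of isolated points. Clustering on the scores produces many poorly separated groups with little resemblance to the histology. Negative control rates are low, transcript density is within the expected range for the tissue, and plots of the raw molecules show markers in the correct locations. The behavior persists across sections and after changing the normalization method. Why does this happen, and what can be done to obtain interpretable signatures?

The likeliest cause is that the bins are too small and sparse. Markers of one lineage rarely land in the same small square, and ICA favors heavy-tailed signals, so isolated counts of one gene become reproducible components. Normalization cannot restore the missing co-occurrence.

- Rebin at about 40 µm. ICA separates mixtures, so even scattered cell types can still emerge. Alternatively, smooth each gene's counts before normalizing, starting with a Gaussian sigma of 5 to 10 µm.
- If splitting persists, merge redundant components or request fewer, though too few leave cell types combined.
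- Exclude nearly empty bins and very rare genes, and avoid scaling genes to unit variance.

Test widths from 10 to 90 µm on one section first, counting each component's contributor genes (loadings at least 3 standard deviations from its mean). Choose a width safely above where single-gene components multiply that still resolves your structures. Lineage markers should join up and their maps follow the histology. If they do not, use a count model such as Poisson NMF or FICTURE, or segment cells and annotate against a reference.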